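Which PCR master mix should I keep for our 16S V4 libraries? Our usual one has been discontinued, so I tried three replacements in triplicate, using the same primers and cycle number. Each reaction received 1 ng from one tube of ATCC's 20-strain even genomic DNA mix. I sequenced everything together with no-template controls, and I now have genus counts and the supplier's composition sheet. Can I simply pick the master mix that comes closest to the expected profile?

Yes, that is a sound way to choose here.

Ranking on a single mock becomes risky when it consists of whole cells that must be extracted. A particular cell preparation can yield a distorted profile even with good kits, as ATCC's whole-cell mix can with Bacillus. That calls for a second supplier's cells. You pipetted purified DNA from one tube, so your comparison contains no extraction step, and you can score it as usual.

1. Work out the expected read shares. Multiply each strain's fraction of genome copies by its 16S copy number, then divide by the sum of those products. If the sheet gives DNA mass fractions, divide each by genome size first.

2. Add together strains belonging to the same genus. Scoring exact sequence variants can inflate richness, because one strain may carry several different 16S copies.

3. Look into any absent genera. Standard V4 primers amplify Cutibacterium poorly, so it may be scarce with all three master mixes. Also check whether a missing genus has simply been classified at family level.

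4. Divide observed by expected share for each genus in each replicate. Agreement within about 1.5-fold is a rough guide for a DNA standard, apart from known primer problems.

5. Calculate Bray-Curtis dissimilarity from the expected profile. With shares that sum to one, this is half the sum of the absolute differences between observed and expected shares. Average the three replicates for each master mix and note their spread.

6. Inspect the no-template controls for reagent contaminants, and see whether those taxa appear in the mock libraries.

Keep the master mix with the lowest dissimilarity and acceptable controls. If the gap between the best two is no larger than the variation among replicates, let price and convenience decide.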